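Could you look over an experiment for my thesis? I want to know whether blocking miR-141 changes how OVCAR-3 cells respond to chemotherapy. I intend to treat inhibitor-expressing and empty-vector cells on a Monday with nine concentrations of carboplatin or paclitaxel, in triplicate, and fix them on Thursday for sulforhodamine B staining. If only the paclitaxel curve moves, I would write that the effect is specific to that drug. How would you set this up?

Add a second set of carboplatin plates and fix it on Saturday, after 120 hours in drug. With miR-141 blocked in OVCAR-3, you should expect Thursday's plates to show paclitaxel resistance and no apparent change for carboplatin. By Saturday, the carboplatin resistance is greater than tenfold. Your present schedule would therefore lead you to claim a specificity that isn't there. Movement in the paclitaxel curve only tells you that three days is long enough for paclitaxel.

Seed both lines in 96-well plates, with enough for Thursday, Saturday and one more plate to fix on Monday as you dose. Either 2,500 or 5,000 cells per well is a reasonable start, provided you confirm that the untreated wells are still growing on Saturday. Add a few concentrations at the bottom of your carboplatin series so that you can capture a lower IC50.

After staining, express each well as a fraction of the untreated wells of the same line fixed on the same day. Fit the curves, then divide the inhibitor line's IC50 by the empty-vector IC50 for each duration. Your triplicate wells all belong to one experiment, so repeat the whole thing with fresh cultures and quote each ratio with its exposure time and confidence interval.

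Next, use Monday's plate to allow for any difference in growth. Call its signal T0, the treated signal T and the untreated signal U, and plot GR = 2^[log(T/T0)/log(U/T0)] − 1 against concentration.

Let those plots settle what goes in the chapter. Should the lines overlap on both days, write that there was no detectable difference through 120 hours. Should Saturday's gap vanish on correction, write that unequal growth is the suspected explanation. Should it remain, report that blocking miR-141 confers carboplatin resistance at 120 hours.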